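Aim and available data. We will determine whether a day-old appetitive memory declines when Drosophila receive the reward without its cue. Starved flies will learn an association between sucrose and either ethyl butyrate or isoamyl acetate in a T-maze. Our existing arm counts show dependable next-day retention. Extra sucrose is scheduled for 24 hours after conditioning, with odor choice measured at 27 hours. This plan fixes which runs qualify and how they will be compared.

Choice scores after a repeat sugar encounter depend on where that encounter happens. Sucrose lowers them in housing-type vials but leaves them intact in maze tubes or alongside a novel odor. Repeating the maze's sugar step would therefore invite a false negative.

A run will qualify only if flies spend five minutes on dried sucrose paper in unscented 1% agar vials matching their starvation housing, then return to sugar-free agar. Controls will pass through plain-paper vials in parallel.

The index will be (flies at the rewarded odor − flies at the other odor) / total flies. Each replicate will average two reciprocally trained sets, with at least ten replicates per condition. After confirming retention in controls, we will estimate the sucrose-minus-control difference and its confidence interval. Satiety groups will receive five minutes of ordinary food or sucrose three hours before conditioning, and neither should decline.

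Because support comes from a single laboratory, a null result will prompt an audit of containers and stray odors. A decrease will be reported as reduced memory expression, without claiming erasure.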